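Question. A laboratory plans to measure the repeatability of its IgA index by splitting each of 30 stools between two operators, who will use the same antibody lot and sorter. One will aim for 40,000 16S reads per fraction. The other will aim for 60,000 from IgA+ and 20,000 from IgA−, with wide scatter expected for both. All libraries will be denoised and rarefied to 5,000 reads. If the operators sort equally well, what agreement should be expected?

Model answer. The two sets of measurements differ in how effort is divided within each pair, as well as in who makes them. A score that is sensitive to such a side property can separate sets that are identical in the property of interest. In hearing tests, for example, a steeply falling tone may be labelled as rising because it includes high pitches, so a score for direction partly measures height.

Here the intended quantity is coating, and the side property is relative sequencing depth. The operators may therefore disagree despite equal skill. The second might obtain higher indices for rare taxa, if denoising removes these from shallow IgA− libraries, but the direction, size and mechanism are unsettled. Sorting technique would then be wrongly blamed.

Full marks require stating that equal rarefaction does not ensure an index independent of the raw depth difference between fractions. The laboratory should note log2(IgA+ reads / IgA− reads) for each aliquot before rarefying, test its effect, and fit index ~ operator + imbalance + stool. It should compare the operator term with and without adjustment. If the operators' imbalances scarcely overlap, it should resequence to comparable depths before judging their agreement.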